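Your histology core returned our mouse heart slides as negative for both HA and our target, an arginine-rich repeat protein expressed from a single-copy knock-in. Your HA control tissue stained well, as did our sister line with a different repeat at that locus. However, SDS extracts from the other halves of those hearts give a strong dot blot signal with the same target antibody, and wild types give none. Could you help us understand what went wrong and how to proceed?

Probably nothing went wrong: your dot blot indicates that the protein is expressed, and our sections can't detect it. Long proline-arginine repeats in particular can be unstainable in knock-in mouse nervous tissue even when a sister line stains well, and heart may behave similarly. Both antibodies need enough accessible epitope in fixed tissue, so they can fail together. The controls show only that our HA staining works.

The protein may be masked by its conformation or by crosslinking, or be too scarce or diffuse to see. An HA dot blot of serial dilutions from both lines would help distinguish these: comparable signals favour masking, while a much weaker one suggests low abundance or loss of the tag. Also blot the sister line with your target antibody to check specificity. If that is clean, report the protein as expressed with unknown localisation, show the slides beside the blots, and continue phenotyping.

No staining remedy is established, but if location matters, we suggest one retrieval comparison on spare sections: citrate at pH 6 and Tris-EDTA at pH 9, each with pressure cooking, plus heat combined with brief proteinase K or five minutes of formic acid. We would also try nuclease treatment after heating, then tyramide amplification. Each condition should include both antibodies, wild-type heart, the sister line and ideally tissue known to stain for your repeat. We would examine cytoplasm as well as nuclei, since long repeats need not be nuclear like short, overexpressed ones.

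Please send us the fixation times and any remaining frozen tissue. Our fallback would be cryosections fixed briefly or in cold methanol, with blots of nuclear and cytoplasmic fractions if staining remains negative.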